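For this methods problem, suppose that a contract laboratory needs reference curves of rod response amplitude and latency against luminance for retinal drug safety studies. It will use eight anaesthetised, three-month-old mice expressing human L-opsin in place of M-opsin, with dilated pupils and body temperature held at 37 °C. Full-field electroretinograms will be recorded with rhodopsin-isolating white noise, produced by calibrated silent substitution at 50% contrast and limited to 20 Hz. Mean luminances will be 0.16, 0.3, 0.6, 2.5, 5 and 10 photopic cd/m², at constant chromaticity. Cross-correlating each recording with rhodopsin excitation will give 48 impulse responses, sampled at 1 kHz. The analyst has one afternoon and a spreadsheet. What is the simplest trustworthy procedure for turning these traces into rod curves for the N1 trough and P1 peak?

Can I simply take the minimum and the following maximum of each trace? With only 48 traces that is easy, but a spreadsheet will return a trough and a peak even from pure noise.

Could the rod response disappear here? Controlled temperature and dilated pupils remove two causes of weak signals, but rods lose gain as the background brightens. At the upper luminances, a small response could be buried, leaving plausible amplitudes with meaningless latencies.

Would a clear waveform prove that rods produced it? Not quite. The L-opsin substitution separates the cone and rod spectra well, and calibration should make leakage small. However, cone responses strengthen with luminance, so slight leakage could dominate once rod responses fade. Light adaptation speeds rods too, so earlier peaks alone cannot distinguish them. An abrupt change of shape, or a response that shrinks and then regrows, could mean either cone intrusion or a different rod pathway. In either case, I could be joining different components into one curve.

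Does the 20 Hz limit matter? It broadens peaks and can add side lobes, so the values are specific to this stimulus, and I should estimate noise well away from zero lag.

What would I do, then? I would overlay the eight traces and their mean at each luminance and set N1 and P1 windows from those plots. I would extract baseline-to-N1 and N1-to-P1 amplitudes and both peak times, then plot means and standard deviations against log luminance.

I would take two precautions. Deflections below three baseline standard deviations get reported as undetected, with no latency. Luminances beyond any abrupt waveform change get plotted separately, labelled as of unconfirmed rod origin. I am fairly confident of usable rod curves at the three dimmer levels, but unsure that they will continue through the brighter three.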